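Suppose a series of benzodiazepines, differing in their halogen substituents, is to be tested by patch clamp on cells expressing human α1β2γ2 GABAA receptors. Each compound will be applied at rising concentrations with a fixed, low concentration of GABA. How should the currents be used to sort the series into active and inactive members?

A standard curve measures A = I(GABA + compound) / I(GABA + vehicle), where I is current amplitude. Some 4′-halogenated benzodiazepines leave A near 1 yet inhibit these receptors when flumazenil is present. A therefore cannot separate them from inert compounds.

That requires a second ratio, B = I(GABA + flumazenil + compound) / I(GABA + flumazenil + vehicle). Measure both from 0.96 to 3000 nM compound, using 3000 nM flumazenil. Where B reproducibly falls below 1, record inhibition in the presence of flumazenil. Assign "no detectable modulation under these conditions" only where both ratios stay near 1.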